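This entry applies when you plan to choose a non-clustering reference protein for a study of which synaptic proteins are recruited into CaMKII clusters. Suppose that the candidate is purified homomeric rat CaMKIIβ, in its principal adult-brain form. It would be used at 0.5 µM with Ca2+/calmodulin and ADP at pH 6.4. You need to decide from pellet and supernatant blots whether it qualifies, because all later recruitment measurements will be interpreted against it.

The usual test is a 16,000 × g spin beside CaMKIIα, and it would wrongly qualify β as non-clustering. Induced β barely exceeds its control at that force, yet clearly exceeds it at 100,000 × g.

1. Pre-clear the stock at 100,000 × g for 45 min at 4 °C to remove material that already pellets.
2. Induce for 5 min at room temperature with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP in pH 6.4 assay buffer.
3. Prepare controls with 50 mM EGTA and no inducers at pH 7.4 and pH 6.4, because each reports background only in its own buffer.
4. Spin all tubes at 100,000 × g for 30 min at 4 °C. This is the decisive step, since success with α at lower force does not validate that force for β.
5. Immunoblot both fractions and compare within the run, because background depends on force.

Expect a weaker increase than with α. Although the extra pellet may not consist entirely of clusters, it disqualifies β as an inert reference. Use non-induced kinase as your baseline instead.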